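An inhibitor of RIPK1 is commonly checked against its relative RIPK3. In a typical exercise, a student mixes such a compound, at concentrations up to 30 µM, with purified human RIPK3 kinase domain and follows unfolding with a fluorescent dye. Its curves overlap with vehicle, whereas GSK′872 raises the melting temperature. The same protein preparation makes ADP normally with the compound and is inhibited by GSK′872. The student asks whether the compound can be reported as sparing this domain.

The straightforward reading is sound, and the compound probably does not target the human RIPK3 kinase domain at the concentrations tested.

Overlapping RIPK3 curves are misleading when they come from endogenous protein heated inside cells. There, even GSK′872 gives no detectable shift, so it cannot show that the assay would reveal a binder. This student used purified protein, and the reference both stabilized and inhibited it. Each negative result therefore has a working positive control.

The analysis proceeds as usual. Cut each fluorescence trace after its maximum, fit a Boltzmann sigmoid and subtract the vehicle melting temperature. Check that the compound's differences lie within replicate scatter and show no trend with concentration. A flat series should not be fitted for an affinity. For the activity data, set vehicle to zero inhibition and 1 µM GSK′872 to complete inhibition, and place the compound on that scale.

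The report should give both results with their controls, the species and the concentration range. No further assay is needed for this conclusion.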